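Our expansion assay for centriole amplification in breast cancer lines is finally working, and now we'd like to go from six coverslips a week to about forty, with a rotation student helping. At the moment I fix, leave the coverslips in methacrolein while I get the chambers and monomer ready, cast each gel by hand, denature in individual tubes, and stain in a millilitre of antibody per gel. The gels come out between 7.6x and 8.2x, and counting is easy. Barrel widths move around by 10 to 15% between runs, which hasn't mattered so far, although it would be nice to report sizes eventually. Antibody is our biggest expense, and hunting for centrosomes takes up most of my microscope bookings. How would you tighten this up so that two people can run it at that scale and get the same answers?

Start by timing the methacrolein step. It currently lasts as long as your setup takes, and variable anchoring is my first suspect for the shifting widths, since your gel range explains only about 8% at most. Even a 20-minute soak can hold centrioles back while the gel expands normally, probably through overfixation. Prepare chambers first, make the methacrolein fresh in the hood, and use 0.1% (v/v) at 37 °C for one agreed time between 7 and 10 minutes. Wash promptly in PBS two or three times for 5 minutes each, and let coverslips do any waiting there. Time fixation just as strictly.

Then I'd run two batches of twenty a week:

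- Anchor and cast in staggered groups of four to six, with fixed spacers and aliquots from one monomer batch. Keep the mix on ice and add initiator to each group at the last moment.
- Denature in individually labelled tubes of preheated buffer in one bath, so gels keep their identities and get the same heating.
- Measure each gel's expansion, shrink it in PBS, and stain an 8 to 10 mm punch in 200 to 250 µl in a sealed, rocking 24-well plate. Forty gels then need 8 to 10 ml, against your present six. Try a further twofold antibody dilution, and check that a punch holds enough cells, since it represents only 2 to 3 mm of culture.
- Mount on poly-lysine, tile at 10x or 20x using DNA and pericentrin, and revisit saved positions for automated stacks. Choose cells by their nuclei and cover their full depth, because hunting bright centrosomes favours amplified cells.
- Include a reference cell line in every batch, and split conditions between both people so that operator differences can't mimic biology.

Before scaling up, both process the same six samples and score them blind. Agree on the rules first, such as more than four centrioles per cell and how to handle multinucleated cells.

For eventual sizes, save raw stacks and measure tubulin peak to peak at a consistent position, correcting by each gel's own factor. About 20 end-on reference centrioles should average roughly 190 to 200 nm. If they run small, compare 3, 7, 10 and 20 minutes of anchoring, since too little also reduces width and the best time may shift with your fixative or acrylate batch. If reference widths still vary by more than about 5%, try methanol fixation or standard U-ExM for the sizing experiments.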